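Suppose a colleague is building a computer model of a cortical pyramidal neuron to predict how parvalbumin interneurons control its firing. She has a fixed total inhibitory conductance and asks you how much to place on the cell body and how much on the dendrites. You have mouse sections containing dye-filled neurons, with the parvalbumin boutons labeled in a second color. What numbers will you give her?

Most people would stain for gephyrin and count the boutons facing it. Yet gephyrin is undetectable at about one dendritic parvalbumin synapse in ten, and at between one in five and one in three on the soma. Call those missed fractions d and s. Your soma-to-dendrite ratio gets multiplied by (1 − s)/(1 − d), and her model ends up with too little somatic inhibition. Sharper images cannot rescue synapses your definition excludes.

Change the definition. Ask for a parvalbumin bouton that touches the neuron, contains synapsin, and faces surface GABA-A receptor α1 across a three-dimensional gap of at most 0.15 µm. Gephyrin becomes an annotation.

Next, find out what you still miss. Identify some synapses independently, preferably by electron microscopy, and calculate the fraction recovered in each compartment. Subtract chance appositions, estimated by displacing the receptor image, and divide by that fraction.

Don't simply correct with my round figures, because the evidence behind them is slim. Give her your total, confirmed and corrected counts, and have her see whether the predicted firing holds across them.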